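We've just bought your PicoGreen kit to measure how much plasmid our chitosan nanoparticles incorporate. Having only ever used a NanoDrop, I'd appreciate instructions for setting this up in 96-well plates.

Measure the free plasmid left after pelleting the particles and subtract it from the input, because PicoGreen detects chitosan-bound DNA poorly.

1. Spin the particles at about 16,000 to 20,000 × g for 30 minutes and collect the supernatant. Process plasmid without chitosan alongside to check recovery.
2. Dilute the 20× TE to 1× with nuclease-free water. Thaw the dye fully, dilute it 200-fold in TE in a plastic tube and keep it dark. Make this fresh daily.
3. Prepare standards of 0, 10, 50, 100, 250, 500 and 1,000 ng/mL, preferably from your own NanoDrop-quantified plasmid, which can respond differently from the lambda standard.
4. Dilute supernatants 1:10 and 1:100 in TE, matching the formulation buffer content in the standards.
5. Pipette 100 µL of each into a black plate in triplicate, add 100 µL dye, mix and leave for five minutes in the dark.
6. Read fluorescence at about 480 nm excitation and 520 nm emission, setting the gain on the highest standard.
7. Subtract the blank, fit a line and multiply each concentration by its dilution factor and total supernatant volume. Percentage incorporation is 100 × (input − free)/input.

Unpelleted complexes and soluble chitosan can hide DNA and inflate incorporation. Spike one supernatant with known plasmid, and if recovery is below about 80%, cross-check for free plasmid on an agarose gel.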